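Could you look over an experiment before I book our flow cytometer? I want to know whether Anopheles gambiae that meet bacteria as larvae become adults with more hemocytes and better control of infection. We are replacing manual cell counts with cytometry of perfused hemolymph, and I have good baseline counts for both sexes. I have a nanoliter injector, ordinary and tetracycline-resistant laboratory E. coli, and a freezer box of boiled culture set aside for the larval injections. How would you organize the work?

Make live E. coli your main larval treatment. Boiled cells avoid carryover, but they may leave adults no better protected than a needle wound would. The stimulus seems to need to last through metamorphosis, whichever instrument counts the cells.

1. Confirm that your ordinary strain is tetracycline-sensitive. Grow it overnight in LB at 37°C, adjust to an OD600 near 5, and use it fresh.
2. Inject 69 nL into the mesothorax of early fourth instars, targeting 34,000 colony-forming units. Plate every inoculum and adjust. The dose is colonies × dilution factor × injected volume ÷ plated volume, in matching units.
3. Add untreated, sterile LB, heat-killed (95°C, 10 minutes) and microsphere groups. Use 1 µm carboxylate-modified spheres at 0.2% solids in PBS. These persist without infecting. Gate free spheres out of your cell counts.
4. Give five-day-old adults a similar dose of the resistant strain. Homogenize them singly after 24 hours and plate on tetracycline, which excludes the larval strain.
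5. Reserve unchallenged adults for cytometry and for plating without antibiotic to detect carryover.
6. Complete at least three independent trials with ten or more adults per treatment and sex for each readout. Fit treatment, sex and their interaction, since males have higher loads and about half as many hemocytes.

Expect live exposure to raise hemocyte numbers by roughly half or somewhat more, and expect live cells or spheres to cut loads by more than half. If neither protects, check your injections first. Surviving bacteria or raised hemocytes before challenge mean you should report transstadial immune activation, because strict priming requires a return to rest.

The evidence for persistence is narrow, so let your killed and sphere groups test it in your colony. Better clearance also need not mean longer survival or resistance to malaria parasites.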